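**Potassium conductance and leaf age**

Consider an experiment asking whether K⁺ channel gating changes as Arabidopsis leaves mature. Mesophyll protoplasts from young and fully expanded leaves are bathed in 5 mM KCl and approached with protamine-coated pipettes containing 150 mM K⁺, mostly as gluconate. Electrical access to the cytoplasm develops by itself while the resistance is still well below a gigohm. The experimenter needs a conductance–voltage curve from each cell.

The most consequential choice is the voltage at which the cell waits. Convention suggests −60 to −80 mV, near the K⁺ equilibrium potential, while the seal tightens. Yet when these protoplasts open before sealing, such a hold often brings on an ever larger inward current that ends the recording.

1. **Select a command of 0 mV before touching the cell**, because the moment of break-in is unpredictable.
2. **Stay there until the current has declined and steadied.** Ten minutes is usually enough. Increasing inward current signals failure.
3. Measure input resistance and access with small steps. A small current near zero does not prove a good seal.
4. Deliver one-second pulses from +120 to −160 mV in 20 mV decrements, each followed by a 30 ms ramp from +70 to −70 mV. Short negative excursions are tolerated. **Rest at 0 mV for 20–30 seconds between sweeps.**
5. Omit ordinary leak subtraction. Roughly 65–90% of the AKT2-like conductance can be active at this hold, so subtraction would discard real current. The positive pulses serve to close the channels.
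6. Correct voltages for your liquid junction potential. In solutions like these, a zero command can mean about −23 mV.
7. Confirm that each ramp current is linear, take its slope against voltage as G, and divide by membrane area.

Fit each cell to

G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]),

where V is the corrected pulse voltage, G_b the background including leak, G_max the plateau, z the gating charge and V½ the midpoint. F, R and T have their usual meanings.

Finally, read the reversal potential from the ramps' intersection. A value near −30 mV implies that other ions contribute. Extra bath K⁺ should move it positively, though perhaps by only a third of the Nernst prediction.

The choice of hold derives from one laboratory's practice, with no known mechanism or threshold. Compare drift and survival in pilot cells before adopting anything more negative.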